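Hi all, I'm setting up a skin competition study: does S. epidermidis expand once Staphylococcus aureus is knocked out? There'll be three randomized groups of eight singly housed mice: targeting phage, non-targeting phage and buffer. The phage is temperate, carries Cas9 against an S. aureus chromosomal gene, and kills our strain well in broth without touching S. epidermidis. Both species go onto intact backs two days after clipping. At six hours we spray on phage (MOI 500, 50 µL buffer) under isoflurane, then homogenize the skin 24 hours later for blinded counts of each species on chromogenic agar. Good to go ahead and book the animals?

Killing by this phage requires several steps. A particle must reach a cell and inject its DNA, and the bacterium must then express Cas9 and its guide. Broth favors all of these because the phage diffuses freely and the cells are growing. On intact skin, the inoculum will have had six hours to dry, with little nutrient and no wound fluid. A 50 µL spray will wet it only briefly before evaporating from a warm back. The main risk is therefore that the phage becomes stranded, or enters cells too inactive to make the nuclease. An MOI of 500 supplies plenty of particles but restores neither diffusion nor bacterial metabolism.

That matters because removing S. aureus is the premise of the competition test. If its numbers barely fall, unchanged S. epidermidis counts say nothing about competition. The chromogenic plates would reveal the failure, but only after all 24 mice had been used.

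Other concerns are largely covered. Lysogeny and effects of the phage particles themselves are shared by the non-targeting group, and the broth result argues against direct harm to S. epidermidis. Single housing prevents transfer between animals, two days allows clipping irritation to subside, and randomization with blinded counting limits bias. None of these features, however, establishes that killing occurs on a dry surface.

A hydrogel vehicle would keep the site moist for longer while leaving the skin intact. Since moisture could itself alter the growth of either species, all three groups would need the same gel, and the conclusion would apply to hydrated skin. Its success is plausible but still needs demonstrating.

The full booking should wait for a small pilot comparing targeting and non-targeting phage in hydrogel, with about three co-colonized mice each on the planned schedule. If both species persist in the controls and targeting lowers S. aureus substantially, say tenfold, book the study with gel throughout. Otherwise, hold the cohort and rework whichever step failed, colonization or delivery.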